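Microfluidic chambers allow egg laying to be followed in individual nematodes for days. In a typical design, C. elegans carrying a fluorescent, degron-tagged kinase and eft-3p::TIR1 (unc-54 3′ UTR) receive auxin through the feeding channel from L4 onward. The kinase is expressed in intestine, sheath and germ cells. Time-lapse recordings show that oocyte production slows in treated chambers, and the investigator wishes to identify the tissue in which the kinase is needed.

Precise timing does not locate a protein's action. Although built for somatic expression, this driver can strongly deplete targets in germ cells, which could itself slow oogenesis. The evidence concerns one protein under long exposure, and laboratories differ in what they find, so test it in your device.

Recover worms at the time the defect is scored. Guided by a separate germline marker, image the gonad's central plane and average kinase fluorescence in about three distal areas. Subtract the value for untagged worms carrying driver and marker. Divide by the similarly corrected value for tagged worms lacking TIR1. This gives the fraction remaining, which should be obtained for each driver with and without auxin.

Next, load parallel chambers with sun-1p::TIR1 for germline depletion, and with ges-1p::TIR1 or lim-7p::TIR1 for intestine or sheath. Slowing with sun-1p demonstrates a germline role. Slowing with a somatic driver, while germ cells retain their kinase, demonstrates non-autonomous action. The original recordings alone show that the kinase is required, but leave the site unresolved.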